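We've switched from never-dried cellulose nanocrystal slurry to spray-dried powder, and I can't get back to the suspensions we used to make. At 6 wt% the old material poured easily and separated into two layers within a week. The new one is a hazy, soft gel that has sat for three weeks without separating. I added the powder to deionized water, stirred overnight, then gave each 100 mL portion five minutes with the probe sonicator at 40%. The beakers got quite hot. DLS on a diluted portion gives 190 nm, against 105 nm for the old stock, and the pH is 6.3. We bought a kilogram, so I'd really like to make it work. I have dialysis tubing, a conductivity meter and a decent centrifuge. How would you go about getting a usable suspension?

The powder is probably usable. Your DLS points to surviving aggregates, with excess salt the next suspect, and either can cause gelation. Heat can strip sulfate groups, but pH 6.3 suggests the more tolerant sodium form.

1. Make a small batch at 2 wt%, sprinkling the powder into vigorously stirred water, and leave it stirring overnight.
2. Sonicate 30 to 50 mL portions on ice, pulsing to stay below about 30 °C. Check DLS every 1 to 2 kJ per gram of solid until the size levels off, diluting identically each time.
3. Centrifuge at about 10,000 g for 20 minutes and keep the supernatant.
4. Compare conductivity with the old stock at equal concentration, remembering that acid-form stock reads higher. If yours is higher, or you're unsure, dialyse against deionized water for several days until the bath reading stays low.
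5. Concentrate in the tubing against 10 to 15% PEG sized well above the cutoff, or evaporate gently, then check solids by dry weight.
6. Stand sealed vials at 4 to 9 wt% for one to two weeks and inspect between crossed polarizers. The new material may separate at a different concentration.

For a quick diagnosis, dilute your existing gel to 2 wt%, sonicate half and dialyse the rest. If even both treatments together leave it gelling at 6 wt%, ask the supplier for the sulfate content, since low charge may require another grade.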